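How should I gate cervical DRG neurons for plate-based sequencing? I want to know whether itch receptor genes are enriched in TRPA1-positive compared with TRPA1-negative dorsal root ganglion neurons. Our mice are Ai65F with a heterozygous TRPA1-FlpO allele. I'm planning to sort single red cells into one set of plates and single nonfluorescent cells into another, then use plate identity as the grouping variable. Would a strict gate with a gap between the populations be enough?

No gate will make your nonfluorescent plates TRPA1-negative, because most of the neurons you want have no tdTomato. Among cultured DRG neurons from these mice, roughly six of every seven that respond to the TRPA1 agonist allyl isothiocyanate (AITC) are unlabeled. Culture itself is an unlikely explanation, since responders are about as frequent in intact DRG. Red cells are a good bet, as 80 to 90 percent respond, but an itch receptor typical of TRPA1 neurons would turn up in both sets of plates.

Before booking the sorter, work through the following.

1. Compare your ganglia with those of Ai65F mice that have no Flp, keeping reporter dosage and microscope settings equal. Add a wild-type sample to judge autofluorescence.
2. Accept as driver-dependent only the fluorescence that the no-Flp animals lack. This protects your positive gate, though it says nothing about missed cells.
3. Probe for Trpa1 RNA or apply 100 µM AITC, ideally in whole ganglia, and score the nonfluorescent neurons as carefully as the red ones. Spend most of your effort here. Color can define your groups only if most red cells are positive and few positives are nonfluorescent. Use DRG for this, because intact vagal ganglia label very well and would give you the wrong impression.
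4. If lots of positives lack color, cross the driver to another reporter to see whether Ai65F alone is responsible. Be aware that DRG labeling stays sparse with FLTG, another ROSA26 line.

Should the gap be confirmed, you can try making the driver homozygous. The thought is that the cells may make too little Flp, but both that explanation and the fix are unproven, so you would need to redo step 3.

With your current mice, use red fluorescence just for enrichment. Sequence both sets of plates deeply enough to detect Trpa1 reliably, and assign the groups from each cell's own Trpa1 transcripts.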